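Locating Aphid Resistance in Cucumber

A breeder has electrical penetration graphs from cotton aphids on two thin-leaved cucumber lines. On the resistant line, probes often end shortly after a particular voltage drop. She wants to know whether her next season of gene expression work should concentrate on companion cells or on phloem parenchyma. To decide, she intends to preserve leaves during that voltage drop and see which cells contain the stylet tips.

Her choice of tissue depends on the stylets staying where they were. Liquid nitrogen aimed at an aphid tends to sweep it away and extract them, erasing the evidence. She should therefore turn the leaf so that the wired insect hangs below, and pour onto the top surface when the drop appears. The blade takes the force while the cold passes through. Only a third to a half of freezes will retain stylets, so twelve specimens require at least 24 to 36 attempts. Because the benefit of shielding is unmeasured, a pilot should guide her final numbers.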